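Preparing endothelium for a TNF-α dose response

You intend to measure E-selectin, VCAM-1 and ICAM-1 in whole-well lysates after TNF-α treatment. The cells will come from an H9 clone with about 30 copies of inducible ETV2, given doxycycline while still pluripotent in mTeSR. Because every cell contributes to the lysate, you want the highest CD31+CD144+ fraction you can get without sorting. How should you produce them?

Look first at the induction medium. In high-copy clones, mTeSR leaves more nonendothelial cells to muddy the lysate than basal DMEM/F12 does, and supplementing the basal medium with insulin lowers purity.

Outcomes depend on the lab, so try both media on nearly confluent monolayers, with 1 µg/mL doxycycline for three days. Compare CD31+CD144+ percentage and number per seeded cell. Stay with mTeSR unless basal medium is purer and yields enough. If it is, switch, accept the thinning, and expand on collagen IV in hECSR before adding TNF-α.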